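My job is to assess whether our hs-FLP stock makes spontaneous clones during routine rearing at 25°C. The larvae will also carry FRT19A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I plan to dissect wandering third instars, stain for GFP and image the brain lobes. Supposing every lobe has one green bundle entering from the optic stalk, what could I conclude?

To infer that a block has been removed, I need to know that nothing appears while it is in place. Blocks often fall short of that. In mycobacteria, disabling a protein's export signal can empty the medium of it yet leave it in surface extracts, for reasons still unsettled. My block is Gal80, and any fluorescence it permits would make me overestimate recombination and condemn a good FLP stock.

One bundle is in fact what a clone-free preparation should show, because Bolwig's nerve is GFP-positive despite Tub-Gal80. Why it escapes is unknown. I'll extend the stacks over the whole eye disc, confirm that the bundle crosses it without cell bodies there, and exclude it. I'll record a spontaneous clone only where I find green cell bodies in the disc.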